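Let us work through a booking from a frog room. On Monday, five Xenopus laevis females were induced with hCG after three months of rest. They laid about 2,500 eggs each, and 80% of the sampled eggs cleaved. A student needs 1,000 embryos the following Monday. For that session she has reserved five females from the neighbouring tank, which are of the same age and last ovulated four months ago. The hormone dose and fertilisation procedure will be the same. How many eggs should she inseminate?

If she were inducing the same females again after seven days, we would expect about as many eggs but cautiously plan on two-thirds of the earlier cleavage proportion, a drop that is less certain than the unchanged yield. But look at which animals she has booked. They last ovulated four months ago, so they are rested, and that allowance does not apply. Monday's 80% is a reasonable estimate as it stands. She should divide 1,000 by 0.80 and inseminate about 1,250 eggs, adding her usual margin for variation between clutches.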